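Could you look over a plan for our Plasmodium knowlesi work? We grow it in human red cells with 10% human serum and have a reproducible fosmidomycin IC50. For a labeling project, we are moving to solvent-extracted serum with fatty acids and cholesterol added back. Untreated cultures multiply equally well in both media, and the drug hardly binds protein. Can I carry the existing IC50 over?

Most people would check untreated growth and keep the old value. That misses prenol salvage, which matters only once isoprenoid synthesis is inhibited. In P. falciparum, 10% plasma supplies enough protective lipid, probably geranylgeraniol, that extraction lowers the fosmidomycin IC50 roughly threefold. The evidence is narrow and may not transfer to your species or to serum, so measure it.

1. Divide each donor's serum, extract one portion and dialyze out the solvent. Restore 30 µM palmitate, 30 µM oleate and 6 µM cholesterol, none of which replaces prenols.
2. Center that portion's twofold dilutions on one third of your current IC50. Cover sixteenfold each way, adjusting until both plateaus appear.
3. Assay the portions together for the same duration. Divide the whole-serum IC50 by the extracted-serum IC50 for each donor, and take the geometric mean.
4. Include an arm with 5 µM geranylgeraniol and higher drug doses. A raised IC50 would support salvage in your line.

Use the newly measured IC50 for labeling. Do not call that medium salvage-free, since residual lipid or red cells may still contribute. Lipid-rich albumin also carries geranylgeraniol.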